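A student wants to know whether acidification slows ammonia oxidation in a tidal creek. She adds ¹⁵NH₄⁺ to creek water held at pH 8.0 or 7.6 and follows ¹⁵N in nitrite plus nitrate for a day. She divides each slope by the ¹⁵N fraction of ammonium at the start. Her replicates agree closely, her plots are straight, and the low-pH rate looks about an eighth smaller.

**Has she demonstrated inhibition?**

No. Regenerated ammonium dilutes the label, and faster dilution at low pH could alone produce a 10–15% drop.

**Why don't her clean data settle it?**

Replicates share the bias, and plots stay nearly straight even when the labeled fraction halves.

**What should she do next?**

She should measure ammonium's ¹⁵N fraction throughout at each pH and divide by its time average. Alternatively, she can run parallel ¹⁵NO₂⁻ bottles and calculate unlabeled nitrite production, including what becomes nitrate. She can claim inhibition only if the decrease survives.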